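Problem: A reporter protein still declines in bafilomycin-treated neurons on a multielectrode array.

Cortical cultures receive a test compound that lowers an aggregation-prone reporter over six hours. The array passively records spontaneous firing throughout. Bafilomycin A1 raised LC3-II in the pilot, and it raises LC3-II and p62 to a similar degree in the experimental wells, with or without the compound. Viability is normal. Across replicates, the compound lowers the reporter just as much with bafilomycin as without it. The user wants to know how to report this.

Report the result as evidence that the decline does not require autophagic degradation under these conditions. Extra caution is warranted when electrodes deliver stimulation during bafilomycin treatment, because that can largely abolish the marker buildup and make an unstimulated pilot misleading. This array only records. With no applied pulses, there is no stimulation condition to validate, and the markers in the experimental wells already support an effective block.

Complete the analysis in the usual way. Normalize the reporter to a loading control, then calculate its fractional loss as one minus the ratio of compound-treated to matched control signal. Do this separately for vehicle and bafilomycin wells. Present both values with their variation across independent cultures, alongside the LC3-II, p62 and viability data. Limit the claim to the dose and six-hour window you used.

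Next, investigate other explanations. Try a proteasome inhibitor with a control showing that it works, measure reporter mRNA and synthesis, and look for reporter in the medium and the insoluble fraction.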